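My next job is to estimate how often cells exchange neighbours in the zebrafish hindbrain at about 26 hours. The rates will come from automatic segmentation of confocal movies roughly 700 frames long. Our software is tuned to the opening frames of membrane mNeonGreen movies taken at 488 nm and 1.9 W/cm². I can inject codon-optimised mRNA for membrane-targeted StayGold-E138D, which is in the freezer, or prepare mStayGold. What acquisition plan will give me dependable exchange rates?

I should prepare mStayGold and stay at 1.9 W/cm². My rates depend on detecting junctions in every frame, and a faint junction that vanishes and reappears could be counted as an exchange. I therefore need the starting signal the software expects, with less fading.

It is tempting to take the freezer stock and dim the laser for such a long movie. But E138D gives about half of mNeonGreen's signal in these embryos even at unchanged power. mStayGold gives about the same signal as mNeonGreen and bleaches markedly less. Dimming mNeonGreen until it lasts as well would leave inadequate images.

Before collecting movies, I will do the following.

1. I will confirm that both candidates share their membrane tag and codon optimisation with our mNeonGreen.
2. I will inject one-cell embryos with 40 pg of a green mRNA plus 40 pg of membrane-targeted mScarlet3 mRNA. Red corrects for how much I inject, but not for how much green protein results.
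3. I will image all groups with the same settings, subtract each channel's laser-off background, and divide mean green by mean red. I will average within embryos before comparing constructs.
4. If a ratio falls below mNeonGreen's, I will try our power divided by the relative brightness and confirm that the signal is restored.
5. I will compare fading from matched starting signals, since equal power would make the dim construct look better than it is.

If I must use E138D, doubling to 3.9 W/cm², measured after the objective and divided by scanned area, gives comparable images. Roughly half the signal or more should survive 800 consecutive frames. That estimate has little replication, so I would inspect my final frames. I would also watch the embryos, since doubled power is not established as harmless, and remember that StayGold does bleach at high power such as 8.1 W/cm².

Provided its ratio matches, I will collect the dataset with mStayGold at our present power.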